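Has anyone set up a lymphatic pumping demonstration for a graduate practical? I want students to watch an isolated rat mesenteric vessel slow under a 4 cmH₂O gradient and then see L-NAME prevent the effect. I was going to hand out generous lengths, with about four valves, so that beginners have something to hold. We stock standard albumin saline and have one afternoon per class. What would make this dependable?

At a fixed pressure gradient, a longer vessel carries less flow and so feels less wall shear. That is the likely reason why four-valve rat mesenteric segments usually keep pumping unchanged in standard albumin saline, even with perfectly good endothelium. Your students would probably see nothing and blame their dissection.

I would have them trim to two valves. Most such pieces respond, with the rate dropping to around half. After equilibration, record two minutes each at inlet/outlet settings of 3/3, 4/2 and 5/1 cmH₂O. Let the vessel recover, bathe it in 100 µM L-NAME for 20–30 minutes, and repeat.

If some benches need long pieces, include 1 mM L-arginine in their pipettes, lines and vessel lumen. Flow should then inhibit most of them, but explain that you have boosted nitric oxide signalling. Keep those benches out of the L-NAME exercise. Arginine competes with the drug, and students could wrongly conclude that nitric oxide plays no part.

Rehearse on the teaching rigs, since this guidance has a thin evidence base and pipette width also affects shear.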